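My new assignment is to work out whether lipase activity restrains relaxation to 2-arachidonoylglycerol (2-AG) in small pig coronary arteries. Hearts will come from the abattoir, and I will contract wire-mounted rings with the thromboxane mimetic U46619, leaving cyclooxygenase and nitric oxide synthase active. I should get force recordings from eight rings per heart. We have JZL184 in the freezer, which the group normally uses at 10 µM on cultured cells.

The first thing I need is a contraction that lasts, since every response will be measured against it. In phenylephrine-contracted rat mesenteric arteries, JZL184 above 300 nM may cause relaxation on its own, for unknown reasons. If 10 µM did that in my rings, I could credit 2-AG with tone the inhibitor had removed, or run out of contraction before finishing the curve.

I have a good reason to start lower. In mesenteric arteries from female rats, with cyclooxygenase and nitric oxide synthase blocked, 300 nM is enough to enhance 2-AG relaxation. My species, vessel and constrictor differ, and both enzymes will be active, so I need to see how tone behaves under my own conditions.

1. I will pair adjacent rings and bring them to a steady contraction with U46619.
2. One will get 300 nM JZL184 and the other an identical amount of solvent. Neither will get 2-AG.
3. I will record through 40 minutes of incubation and then for as long as a full curve takes, repeating this in a few pairs. The vehicle ring will show how much fading is ordinary drift.
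4. If the JZL184 rings fade further, I will reduce the concentration, perhaps to 100 nM, and repeat. If they hold equally well, I will keep 300 nM.
5. I will incubate fresh rings for 40 minutes with the accepted concentration or vehicle, then add 2-AG cumulatively from 1 nM to 10 µM on a stable contraction.
6. Other pairs will receive anandamide as a specificity control, since the low concentration leaves that response unenhanced in the rat vessels.
7. I will calculate percentage relaxation and compare areas under the curves, pairing by heart.

The first hearts will go to the inhibitor-only pairs at 300 nM, and I will start 2-AG curves as soon as a concentration passes.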